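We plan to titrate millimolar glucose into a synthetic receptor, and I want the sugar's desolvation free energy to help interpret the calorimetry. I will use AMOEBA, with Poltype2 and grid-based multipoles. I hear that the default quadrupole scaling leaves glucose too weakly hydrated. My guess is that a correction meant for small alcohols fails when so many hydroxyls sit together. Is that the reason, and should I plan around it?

Do plan around it, although nobody has shown that your explanation is the right one. In this workflow, scaling hydroxyl oxygen quadrupoles to 0.7 weakens their interactions with water and leaves hydration some 4–5 kcal/mol short of the usual −25.5 reference. Poor transfer from alcohols is one possible reason. Full quadrupoles could instead be compensating for faulty multipoles or van der Waals terms.

Complete desolvation costs −ΔG(hydration), so the whole gap passes into your estimate.

Check the factor in your file, then calculate β-glucose hydration at 0.7 and 1.0 under identical conditions. Values near −20.5 and −26 support full quadrupoles. Stay with 0.7 if it already reaches about −25, or if 1.0 goes several kcal/mol past the reference. Name that reference in your analysis, because another derivation, near −18, would favour scaling.

Your solutions are far below 0.5 mol/kg, above which diffusion needs checking. Provided the paired runs come out as expected, take your desolvation cost from the model with full gas-phase oxygen quadrupoles.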